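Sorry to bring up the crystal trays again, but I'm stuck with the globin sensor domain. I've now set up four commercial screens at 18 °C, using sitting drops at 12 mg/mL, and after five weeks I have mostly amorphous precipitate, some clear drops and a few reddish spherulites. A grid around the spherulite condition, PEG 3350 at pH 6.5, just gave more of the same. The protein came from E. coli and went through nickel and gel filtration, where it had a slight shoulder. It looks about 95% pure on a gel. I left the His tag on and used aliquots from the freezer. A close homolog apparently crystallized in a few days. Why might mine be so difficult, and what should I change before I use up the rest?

My best bet is that your protein is a mixture of states that a gel cannot see, most likely from incomplete heme loading. E. coli often makes globins faster than it supplies heme, and the sample still looks red. Mixed oxidation or ligand states come next, followed by aggregation from freezing and the flexible tag. Spherulites are encouraging, but I'd pause screening.

Thaw one aliquot, take a UV-visible spectrum and run analytical gel filtration at 280 nm and the Soret wavelength. A shoulder with relatively little Soret absorbance suggests apoprotein, while an equally red one suggests another oligomer. More early-eluting material than before implicates freezing. Confirm occupancy with a pyridine hemochrome assay against protein concentration, and compare the bands at 500 to 650 nm with the homolog's to spot mixed states.

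If heme is low, add a slight excess over the empty sites, using hemin freshly dissolved in dilute NaOH. Then make one defined state, ideally the one in which the homolog crystallized. Ferric cyanide is a stable choice: oxidize with ferricyanide, desalt, and add a few millimolar KCN at pH 8, working in a hood because acidic conditions, including screen solutions, release HCN. Cleave the tag if you can, repeat gel filtration, and use only the center of the peak, unfrozen.

Try the homolog's condition and your best screen at about 6 and 10 mg/mL, at 4 and 18 °C. Crush the spherulites in reservoir solution and seed a duplicate screen, since even poor material can nucleate good crystals elsewhere. With 200 nL of protein per drop, each plate takes only about 0.2 mg.

If that fails, compare your construct boundaries with the residues ordered in the homolog's structure, because a few floppy residues can prevent packing. Remake it trimmed to match, with a cleavable tag and 0.5 mM aminolevulinic acid at induction.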